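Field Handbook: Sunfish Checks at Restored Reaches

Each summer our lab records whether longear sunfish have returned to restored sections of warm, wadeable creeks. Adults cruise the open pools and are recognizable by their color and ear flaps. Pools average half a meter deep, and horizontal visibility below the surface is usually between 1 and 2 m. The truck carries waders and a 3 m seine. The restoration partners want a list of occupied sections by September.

1. Measure visibility on arrival, and snorkel if it exceeds 1 m. Do not switch to the seine merely because the water looks hazy, since netting also suffers as clarity drops. For open-water minnows and bass, snorkeling often detects fish two or three times as frequently, and it alone benefits from added depth.

2. Search 100 to 200 m upstream in good daylight at about 2 m per minute. Use two lanes in wide channels and scan the shallowest margins on foot, so that no wadeable habitat is skipped.

3. Use both methods in several sections, because the advantage is unconfirmed for sunfish and may vanish when they hide in cover. Seine second, as hauling disturbs the habitat.

4. Return at least once. Note clarity, depth, velocity and temperature each time, so that an occupancy model can estimate detection, p, for each method under those conditions.

5. Calculate (1 − p)^k, the risk of overlooking resident fish in k independent visits. If it is high or very uncertain, survey again before reporting a section as empty.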